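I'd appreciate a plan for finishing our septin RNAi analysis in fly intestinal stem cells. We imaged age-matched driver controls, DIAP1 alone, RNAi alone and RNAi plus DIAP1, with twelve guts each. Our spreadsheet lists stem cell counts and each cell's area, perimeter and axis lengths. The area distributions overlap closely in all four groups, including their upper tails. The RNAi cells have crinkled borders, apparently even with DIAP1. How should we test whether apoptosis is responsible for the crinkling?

You can compare shapes directly, using all your cells. Trouble arises in these experiments when DIAP1 or the knockdown shifts cell size, because larger cells tend to be more convoluted and a size difference can pass for persistence or rescue. Your four area distributions agree, tails included, so size matching would only discard useful data.

1. Establish that DIAP1 was effective. If the RNAi depletes stem cells, your counts should recover with DIAP1. Otherwise, look for a reduction in an apoptosis marker. Persistence means little if apoptosis was never blocked.

2. Calculate each cell's form factor as 4π × area/perimeter². A circle scores 1, and crinkling lowers the score.

3. Calculate aspect ratio by dividing the major axis by the minor axis. A lower form factor with an unchanged aspect ratio points to convolution, whereas a rising aspect ratio means that stretching contributes.

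4. Take the median of each measure for every gut. Cells from one animal are not independent, so you have twelve replicates per genotype.

5. Run Mann–Whitney tests on those medians. Compare RNAi with driver controls to establish the defect, RNAi plus DIAP1 with DIAP1 alone to see whether it persists, and RNAi plus DIAP1 with RNAi alone to see whether it is rescued.

6. Plot the gut medians and report differences with confidence intervals, since a nonsignificant rescue test does not by itself show that two groups are alike. Include cell counts and the area distributions.

If both RNAi groups are similarly crinkled, and clearly more so than cells with DIAP1 alone, conclude that apoptosis is unlikely to be the main cause. If DIAP1 returns the outlines to the DIAP1-only level, the defect is probably secondary to apoptosis, and an intermediate result suggests a partial contribution. Keep the claim specific to apoptosis, as this experiment does not exclude other ways of dying.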